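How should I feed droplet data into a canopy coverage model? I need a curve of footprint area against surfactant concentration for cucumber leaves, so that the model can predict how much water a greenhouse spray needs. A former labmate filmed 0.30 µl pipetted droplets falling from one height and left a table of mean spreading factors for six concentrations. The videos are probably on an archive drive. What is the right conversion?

The standard conversion multiplies each spreading factor by the nominal droplet diameter, but that keeps any error in the filmed diameter used to make the ratio. Pipetted droplets can contain bubbles, increasingly so in surfactant-rich mixes. An air fraction φ scales the ratio by (1 − φ)^(1/3), and converting to area squares that factor. For a droplet that is half air, you would lose over a third of the true area. Your curve could slope the wrong way and assign the most water to the best-spreading mix.

Find that drive. Measure settled footprints at a common time, ideally from overhead, and fit those areas against concentration. If individual measurements survive, you can instead multiply each ratio by its own filmed diameter to get D, then use A = πD²/4 for round patches. Should the model require a ratio, supply √(4A/π)/Dₗ, where Dₗ = (6V/π)^(1/3) = 0.831 mm. If only the table survives, you will need new measurements.

Look for bubbles while you have the clips open, as the evidence for them is slim. Validate the predicted water volumes with your actual nozzle, whose droplets may behave differently.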